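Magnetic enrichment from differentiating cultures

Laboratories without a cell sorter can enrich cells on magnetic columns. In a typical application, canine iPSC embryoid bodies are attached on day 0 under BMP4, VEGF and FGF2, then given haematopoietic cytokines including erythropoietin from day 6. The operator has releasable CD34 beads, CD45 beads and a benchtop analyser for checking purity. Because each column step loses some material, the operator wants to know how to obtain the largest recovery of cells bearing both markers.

Recovery depends chiefly on the age of the culture loaded. It is tempting to offset column losses by waiting for a dense suspension, but CD34+CD45+ cells peak around days 6–7, when round cells are just beginning to detach. As early as day 9 there may be none to capture. Older cultures supply mainly erythroid cells, and their remaining CD45+ cells can give a reassuring pellet of the wrong population.

Run the columns on day 7 after plating, and offset losses with extra wells. It is prudent to keep the cells floating at the medium switch and to include the gently dissociated adherent layer. Filter the suspension, select for CD34, release the beads, and select for CD45. Both steps are needed because endothelial-like cells also carry CD34. Check viability and double staining on the analyser.

This schedule has little support beyond one protocol, so first analyse your line at daily intervals over days 5–9. Choose the day on which viable cell number multiplied by the double-positive proportion is highest. The enriched cells are best described as primitive-like.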